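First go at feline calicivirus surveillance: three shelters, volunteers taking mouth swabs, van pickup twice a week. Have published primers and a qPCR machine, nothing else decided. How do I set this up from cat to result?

I'd use viral transport medium, column extraction and one-step RT-qPCR. Have volunteers roll a flocked swab over the gums and back of the mouth, changing gloves between cats and recording ID, date, signs and vaccination, since live vaccine can be detected. Refrigerate in 1 to 2 mL of medium and transport on ice packs. Without fridges, use an RNA stabilizer.

Extract 140 to 200 µL with a spiked RNA control, elute in 60 µL and test 5 µL per 20 µL reaction. Follow the published cycling, starting with 400 nM primers and 200 nM probe, or SYBR with a melt curve. Include an extraction blank, water and a positive control, and freeze leftovers at -80 °C.

Calicivirus varies considerably, so first check your primers against recent sequences and known local positives.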